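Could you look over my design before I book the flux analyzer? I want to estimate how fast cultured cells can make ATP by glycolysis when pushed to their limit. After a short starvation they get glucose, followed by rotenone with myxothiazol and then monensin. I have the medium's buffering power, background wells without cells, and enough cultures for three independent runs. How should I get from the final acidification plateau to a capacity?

Before booking, make room for cells that receive only glutamine and cells that receive only pyruvate. Starve, inject and read them exactly as you do the rest. After these drugs, sugar-free cells can show perhaps 15–20% of the glucose signal, where you would expect none. That estimate has little evidence behind it, so you need your own. Empty wells cannot reveal this floor, and the respiratory correction is zero once respiration stops.

For each plateau, subtract the cell-free rate, divide by that medium's buffering power, count one ATP per proton and normalize to protein. Call the glucose value G and each sugar-free value B.

Present G, B and B/G, describing B as apparent capacity. Add G − B for each run to show how far G might be overstated, and repeat any derived index with B removed. Subtraction is unvalidated because it assumes that glucose leaves the background unchanged.

If the exact figure matters, assay lactate in glucose and glutamine wells over the same interval. An excess of acid over lactate near B in glucose wells supports subtracting.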